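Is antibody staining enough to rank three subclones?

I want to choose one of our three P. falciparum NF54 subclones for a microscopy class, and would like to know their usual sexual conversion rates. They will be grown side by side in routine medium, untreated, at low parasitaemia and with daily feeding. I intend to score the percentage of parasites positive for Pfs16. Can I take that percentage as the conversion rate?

Yes, that is a reasonable measure for these cultures. The occasion for distrusting it is when early rings receive a subcurative pulse of dihydroartemisinin and are stained in the cycle of exposure. More of them then score positive, although gametocyte counts and reporter readings stay roughly where they were. You are measuring baseline conversion with no drug or other stress, so there is no treatment to produce that rise.

Use synchronised cultures and sample all three at the same age, late enough for Pfs16 to be detectable. Make sure a fresh wave of rings has not entered the total, because that would dilute the positives. Include a DNA stain so that you can see every parasite, and apply one threshold for positivity across the slides.

Then work out 100 × Pfs16-positive parasites / all parasites counted. Repeat with independent cultures to see whether the differences between subclones exceed the variation between flasks. Rank the subclones on those percentages and choose your class material accordingly.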